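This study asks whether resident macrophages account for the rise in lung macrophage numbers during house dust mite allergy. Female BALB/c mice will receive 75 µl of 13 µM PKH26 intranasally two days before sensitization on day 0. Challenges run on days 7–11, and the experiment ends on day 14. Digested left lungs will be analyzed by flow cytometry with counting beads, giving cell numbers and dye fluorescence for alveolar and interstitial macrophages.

Specificity will be judged on days 8 and 12, because dendritic cells can acquire label transiently during challenge while baseline, saline and final samples appear clean. Each harvest will include four labeled mite-exposed mice, four labeled saline mice and one undyed mite-exposed mouse for thresholds. Peak uptake is uncertain, so neither day alone can establish a pass.

A fixed panel will separate dendritic cells from macrophages by CD64 and MerTK, blind to PKH26. Monocytes, eosinophils and neutrophils will also be gated, but their negativity will not exclude transfer. Each population's labeled count and fraction (positive cells/all gated cells) will be reported.

Day 0 lungs will provide separate alveolar and interstitial baselines, distinguished with Siglec-F. Interstitial or incomplete labeling will not count as failure. Expansion at a steady fraction will suggest proliferation, subject to Ki67 staining, whereas a declining fraction will suggest recruitment or dilution.

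Passing requires non-macrophages to remain near control levels. Dendritic cell positivity will trigger reanalysis with stricter exclusion, and residency will then require additional evidence.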